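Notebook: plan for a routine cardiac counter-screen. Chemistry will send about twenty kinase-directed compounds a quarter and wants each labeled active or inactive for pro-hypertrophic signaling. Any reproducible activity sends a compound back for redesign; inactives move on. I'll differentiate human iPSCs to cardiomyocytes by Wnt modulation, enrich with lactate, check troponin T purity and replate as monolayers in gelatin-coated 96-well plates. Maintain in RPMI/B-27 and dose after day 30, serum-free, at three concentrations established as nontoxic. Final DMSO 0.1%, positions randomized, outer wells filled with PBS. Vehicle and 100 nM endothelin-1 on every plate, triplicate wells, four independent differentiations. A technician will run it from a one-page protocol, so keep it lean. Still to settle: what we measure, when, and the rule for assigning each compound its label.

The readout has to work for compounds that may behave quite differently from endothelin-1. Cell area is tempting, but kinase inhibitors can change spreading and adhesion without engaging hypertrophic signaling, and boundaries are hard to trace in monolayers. Natriuretic peptide induction is closer to your question, but would a stain catch a moderate activator before it moved on as inactive? Principles cannot settle that. Experimental evidence in human iPSC cardiomyocytes, though limited, shows that compounds raising NPPA or NPPB mRNA two- to fivefold can look negative by proBNP staining and morphology while endothelin-1 stains clearly.

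The smallest check on your sensitivity is one extra triplicate per plate of 10 nM bryostatin-1, which raises these transcripts roughly that much. If it registers, negatives are informative. If only endothelin registers, the run may be missing moderate activity and cannot clear anything. If neither does, the cells or assay have failed.

I would include that control and run NPPA and NPPB qPCR on every compound at 24 hours, normalized to ACTB and 18S. Provisionally, a reproducible rise above 1.5-fold in either gene means active. Inactive requires both controls to respond and both genes' upper confidence limits, across four differentiations, to fall below that threshold at every dose. Retest the rest.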